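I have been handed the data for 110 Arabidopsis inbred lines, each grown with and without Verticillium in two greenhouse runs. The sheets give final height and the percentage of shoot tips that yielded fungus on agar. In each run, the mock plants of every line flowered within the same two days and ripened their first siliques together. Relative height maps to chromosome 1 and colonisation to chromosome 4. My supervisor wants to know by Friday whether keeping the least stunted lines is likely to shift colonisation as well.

The loci are unlinked, so my first expectation is little correlation. Is there anything else that could connect the traits?

Development time can do it. When a cross contains fast and slow families, the slow ones may lose more height while carrying less fungus, since shoot invasion begins around flowering. The best-looking families then tend to be more colonised, despite the separate loci. The size of that contribution is the correlation of relative height with days to maturity, multiplied by the correlation of colonisation with days to maturity.

But these lines flowered and ripened together in both runs. Those dates come from the mock plants, so infection has not distorted them. There is practically no variation in timing to link the traits, and I have nothing to adjust for.

I will do the ordinary analysis: divide each line's mean inoculated height by its mock mean, plot that against colonisation for each run, and report the plain correlation with an interval. Unless the plots disagree, I will say that selection on height should leave colonisation about where it is.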